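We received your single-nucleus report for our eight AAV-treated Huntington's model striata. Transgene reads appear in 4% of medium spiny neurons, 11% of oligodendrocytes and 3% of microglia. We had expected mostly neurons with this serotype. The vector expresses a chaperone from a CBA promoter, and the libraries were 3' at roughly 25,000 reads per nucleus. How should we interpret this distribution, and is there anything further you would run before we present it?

Treat these as detection rates, which probably underestimate neuronal transduction. Nuclear 3' libraries at this depth miss many transcripts, and the 3% in microglia, which AAV rarely transduces well, suggests ambient background. The oligodendrocyte signal could be real, since CBA is active in glia.

Before presenting, I would run three checks:

- Confirm that the reference includes the vector's full 3' UTR through the polyA site, where most reads land, and distinguishes the endogenous chaperone.
- Apply CellBender and doublet removal, then compare transgene UMIs per animal and cell type, accounting for depth.
- Run transgene RNAscope or tag staining with DARPP-32 and OLIG2 on spare sections, which is the deciding test.

Until then, label the figure "nuclei with detected transgene" and avoid claims about tropism.

If sections confirm the skew, disease or cargo might have shifted expression from the usual reporter pattern in healthy animals. A matched GFP-only vector in Huntington's and wild-type animals would test that.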